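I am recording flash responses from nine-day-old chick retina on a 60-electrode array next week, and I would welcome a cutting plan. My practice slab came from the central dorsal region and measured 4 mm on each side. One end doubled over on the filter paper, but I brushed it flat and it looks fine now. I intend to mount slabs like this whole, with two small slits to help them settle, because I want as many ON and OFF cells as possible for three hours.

You will probably get more usable cells from less tissue. Chick retina is prone to spreading depression, in which a small injury sets off a wave that suppresses responses far beyond it. Your four corners, the slits and the end that doubled over are all likely starting points. Brushing a fold flat does not undo the injury.

1. Dissect under infrared light in oxygenated, high-magnesium Ringer, remembering that magnesium alone does not make corners safe.
2. After flattening, peeling and freeing the retina, choose a region that stayed flat throughout.
3. Cut out 2–3 mm, settling for less if a fold is close.
4. Round off all corners before moving it, make no slits, and draw its orientation.
5. Transfer it by spoon, steadying the margin with forceps, then cut away the gripped part in a gentle arc.
6. Mount it ganglion cells down, allow about 30 minutes for attachment, and perfuse normal-magnesium Ringer at 37 °C.

Rounding is practical advice whose separate benefit is unmeasured. Judge each piece by whether flash responses hold steady and no milky front appears.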